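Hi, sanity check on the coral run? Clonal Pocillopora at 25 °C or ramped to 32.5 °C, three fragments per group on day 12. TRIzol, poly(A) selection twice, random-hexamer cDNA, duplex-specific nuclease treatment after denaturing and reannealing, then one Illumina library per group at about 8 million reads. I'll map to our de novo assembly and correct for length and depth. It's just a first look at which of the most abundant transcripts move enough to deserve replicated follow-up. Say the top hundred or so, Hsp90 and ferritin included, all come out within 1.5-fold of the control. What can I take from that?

Let's ask which errors cancel between our two libraries. Transcript length, priming bias and assembly quirks should be much the same for a given transcript in clonal material, so they mostly divide out. Eight million reads is also ample for the top hundred.

The duplex-specific nuclease step is different. After denaturation, abundant cDNAs reanneal fastest, and the enzyme destroys those duplexes. If heat raises a transcript severalfold, it reanneals faster in that library and we remove a larger fraction. With second-order kinetics, the surviving amount approaches a ceiling almost independent of the starting amount. Identical treatment therefore doesn't give identical losses, and the compression is strongest for exactly the abundant transcripts we want to rank. It could readily squeeze a severalfold change below 1.5-fold, and correcting for length and depth cannot restore it.

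So we can say these transcripts are present, but we cannot call them stable or drop Hsp90 and ferritin from follow-up. A flat result is what this normalisation tends to produce. We should remake the libraries from retained RNA without the nuclease, since poly(A) selection already handles most rRNA, or run qPCR on untreated cDNA from the individual fragments.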